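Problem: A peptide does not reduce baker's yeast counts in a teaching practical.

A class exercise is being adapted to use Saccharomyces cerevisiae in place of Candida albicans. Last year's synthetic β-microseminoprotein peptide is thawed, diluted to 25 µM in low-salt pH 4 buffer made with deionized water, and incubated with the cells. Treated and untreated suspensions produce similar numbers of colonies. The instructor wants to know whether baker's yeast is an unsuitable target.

The telling detail is that the peptide spent a year frozen and was then used without a chelator. These peptides can lose activity at −20°C and regain it with EDTA, probably because they bind trace calcium. Deionized water does not remove calcium that is already bound, so these plates cannot yet show whether the yeast is susceptible.

To resolve this, proceed as follows.

1. Label replicate tubes A for buffer, B for 25 µM EDTA, C for 25 µM peptide, and D for peptide premixed with EDTA at 25 µM each. Keep all at pH 4 and equal volume.
2. Have staff run a parallel set with C. albicans, including known active peptide of the same sequence plus EDTA. Baker's yeast cannot be assumed to respond as Candida does.
3. Use roughly 10,000 cells per tube and plate after four hours at 37°C. Check that your baker's strain survives these conditions in A and B. Validate any shorter incubation before using it in class.
4. From the colony counts, calculate percent killing as stored, 100 × (1 − C/A), and recoverable killing, 100 × (1 − D/B). Using B avoids crediting the peptide with EDTA's own toxicity.
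5. If D shows little killing, repeat B and D with 50 µM EDTA.
6. Confirm any rescue by adding 0.5 mM calcium chloride or 0.5 mM magnesium chloride to separate D tubes. Killing should disappear only with calcium.

If D kills both species, keep the stock and write EDTA into the exercise. If it kills only Candida, baker's yeast is a poor target under these conditions. Replace the stock only if it repeatedly fails against Candida with EDTA while the reference kills and EDTA alone is harmless. How fully old stocks recover is unknown, so compare with fresh peptide before setting the class dose.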